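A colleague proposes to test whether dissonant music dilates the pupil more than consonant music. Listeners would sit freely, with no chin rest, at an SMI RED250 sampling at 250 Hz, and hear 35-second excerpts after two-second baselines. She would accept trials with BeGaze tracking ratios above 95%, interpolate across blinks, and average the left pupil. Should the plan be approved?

The screen relies on BeGaze's ratio from head-free RED250 recordings, where many trials pass with long gaps labeled as blinks. A near-perfect trial can lack about a third of one eye's signal, which she would then interpolate.

For every excerpt and baseline, she should first find the longest blink and calculate coverage: raw left-eye samples with positive diameter and no blink label, divided by seconds × 250. If large gaps emerge, she should reject poorly covered trials and those with blinks beyond 5,000 ms (500 ms in baselines), practical limits with no demonstrated superiority. Approve it with that amendment.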